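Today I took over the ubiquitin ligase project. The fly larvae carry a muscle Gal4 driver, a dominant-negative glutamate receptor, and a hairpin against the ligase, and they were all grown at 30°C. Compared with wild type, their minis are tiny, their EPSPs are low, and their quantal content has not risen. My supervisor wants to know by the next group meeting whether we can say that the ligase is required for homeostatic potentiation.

I cannot say so yet, chiefly because of the incubator. A dominant-negative receptor that is fully compensated at 25°C can go uncompensated at 30°C with the ligase untouched. Wild type is also the wrong yardstick, because a warm driver can already have smaller quanta and around 50% more release.

I will reset the crosses at 25°C. Alongside wild type, I need the driver with either a neutral or a ligase hairpin, each with and without the mutant receptor. I must verify knockdown, since Gal4 will be weaker.

After calculating EPSP/mEPSP from each junction's means, I will measure the driver's offset from wild type. Then I will normalize each receptor group to its matching driver-plus-hairpin group. If minis halve, full compensation should double quantal content.

The ligase is implicated only if the neutral-hairpin animals compensate and the knockdowns do worse under a similar challenge. I will check input resistance and bouton counts too. The temperature limit is poorly mapped, and may partly reflect stronger expression, so I will also run the neutral-hairpin pair at 30°C.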